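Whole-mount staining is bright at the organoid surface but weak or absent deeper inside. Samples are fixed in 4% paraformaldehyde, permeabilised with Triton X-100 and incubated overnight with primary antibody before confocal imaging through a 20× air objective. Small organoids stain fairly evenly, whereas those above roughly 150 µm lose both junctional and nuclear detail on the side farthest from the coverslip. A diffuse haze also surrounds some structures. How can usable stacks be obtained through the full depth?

Clear the samples and switch to an immersion objective. Losing both signals on the far side points to scattering and refractive index mismatch, whereas poor antibody penetration gives a dim centre with DAPI preserved.

1. Remove residual matrix, the likely source of haze, with cold cell recovery solution for 30 to 60 minutes before fixing. Coat tips and tubes with 1% BSA to limit losses.
2. After staining, wash three times for an hour each, then clear in 60% glycerol with 2.5 M fructose for at least 20 minutes.
3. Mount close to a No. 1.5 coverslip, using a spacer to prevent crushing.
4. Use a glycerol or silicone objective with at least 300 µm working distance, and adjust its correction collar. Water immersion is the next best choice.
5. Start at 1 Airy unit with 1 µm steps, increase laser power with depth, and put your weakest marker in far red.

Try clearing an already stained sample first. If deep nuclei return but junctions stay dim, permeabilise in 0.5% Triton for one to two hours, then rock at 4°C in primary for 48 to 72 hours and secondary overnight.

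If the largest organoids still fade, use ethyl cinnamate clearing after dehydration, or two-photon or light-sheet imaging.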